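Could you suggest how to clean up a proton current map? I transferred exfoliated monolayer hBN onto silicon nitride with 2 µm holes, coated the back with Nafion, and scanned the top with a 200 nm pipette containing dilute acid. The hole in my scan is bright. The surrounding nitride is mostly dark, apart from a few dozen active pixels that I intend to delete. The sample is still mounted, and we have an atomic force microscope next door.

Keep those pixels for now. Protons can cross hBN above intact nitride and reach Nafion along the cavity under a wrinkle, probably through trapped water. Deleting them could erase real transport.

Record height and adhesion maps of the coated sample, including holes outside your scan, and overlay the currents. Activity following a ridge to any Nafion-backed hole supports this route. Investigate unconnected activity for leaks or damage, and take your blank from flat supported crystal away from wrinkles and rims. Evidence for such channels is sparse, so check each connection.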